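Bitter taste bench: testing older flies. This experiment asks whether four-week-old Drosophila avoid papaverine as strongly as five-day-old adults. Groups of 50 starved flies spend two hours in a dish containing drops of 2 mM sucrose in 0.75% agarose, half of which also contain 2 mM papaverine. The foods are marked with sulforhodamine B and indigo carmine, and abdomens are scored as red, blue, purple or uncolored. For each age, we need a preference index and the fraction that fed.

A routine dye swap could exaggerate avoidance and undercount feeders at both ages. Papaverine makes indigo carmine less visible over time. When the two share a food, a fly that ate only that food can look empty, and a fly that ate both foods can look purely red. Averaging with the opposite pairing only halves the error.

1. **Put sulforhodamine B (red, 0.5 mg/mL) in the papaverine food and indigo carmine (blue, 0.25 mg/mL) in the plain sucrose.** Do this in every test dish at both ages, with no swap. This step matters most because it keeps papaverine meals visible.
2. Alternate the positions of the foods between dishes, so that a favored side does not pass for a favored taste.
3. For each age, run separate dishes offering red sucrose against blue sucrose. A fixed assignment does not cancel dye preference, so it must be measured.
4. Feed each dyed food alone to spare flies and dissect their guts to confirm detection. A faint gut may just reflect a small meal, so also compare each dye in fly-free food with and without 2 mM papaverine, both fresh and after the full storage and feeding time.
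5. Calculate preference as (red − blue)/(red + blue + purple). This describes choice among feeders, and negative values mean avoidance.
6. Report participation as colored flies divided by all flies. Require at least 50% per dish, so that a minority does not represent the group.
7. Leave out any earlier dishes with papaverine in blue. Relabeling their uncolored flies cannot rescue them, because mixed feeders may also be hidden in the red count.

The evidence for fading is qualitative, and its speed, size and dose dependence are unknown. The comparison in step 4 lets you look for it in your own food, but it does not supply a correction factor.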